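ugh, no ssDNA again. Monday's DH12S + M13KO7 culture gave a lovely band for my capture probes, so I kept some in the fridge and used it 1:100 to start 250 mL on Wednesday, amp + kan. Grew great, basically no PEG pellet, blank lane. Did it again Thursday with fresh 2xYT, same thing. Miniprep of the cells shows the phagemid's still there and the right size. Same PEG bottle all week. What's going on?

My best bet is the 1:100 dilution of an infected starter. With DH12S and M13KO7, yield tends to follow the number of cells initially infected, so expanding them afterwards can give great growth and no ssDNA. Production may fade as they divide, and storage and regrowth may favour cells that make little phage. They can still be kan resistant and carry a perfect phagemid, and fresh medium wouldn't help.

I'd go back to a fresh infection, at the final volume:

1. Pick a fresh colony of uninfected DH12S carrying the phagemid, retransforming from your original plasmid stock if needed. Grow it overnight with 100 µg/mL amp and no kan.
2. Dilute 1:100 into 250 mL of 2xYT with amp in a 2 L baffled flask, and grow at 37 °C to an OD600 of about 0.6. Infecting much earlier can cut the yield.
3. Add M13KO7 at an MOI of 3 to 5, roughly 5 × 10^11 pfu for that volume. Leave it still for 30 minutes at 37 °C, then shake for another 90.
4. Add kan to 50 to 70 µg/mL and shake hard overnight, without diluting.
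5. Clear the supernatant twice, add PEG 8000 to 4% and NaCl to 0.5 M, chill on ice for an hour and spin at 12,000 × g for 20 minutes.

Dilution works in some labs, so check before committing to 250 mL. Run 5 mL of fresh infection beside a 1:100 dilution of it, made when you add kan, and 5 mL from the fridge starter. Next day, heat 20 µL of each cleared supernatant with 0.5% SDS at 65 °C for 10 minutes and run a gel. A band from only the undiluted infection points to dilution, while bands from both fresh cultures point to the stored starter.

If all are blank, titre the helper and try another colony, since cells that have lost the F′ can't be infected. If the supernatant has a band but gives no pellet, remix or remake the PEG/NaCl, though Monday's success makes that unlikely.

For future batches, keep a glycerol stock of uninfected cells and add helper each time. Any of Monday's phage you have left can also infect fresh DH12S to recover the phagemid.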